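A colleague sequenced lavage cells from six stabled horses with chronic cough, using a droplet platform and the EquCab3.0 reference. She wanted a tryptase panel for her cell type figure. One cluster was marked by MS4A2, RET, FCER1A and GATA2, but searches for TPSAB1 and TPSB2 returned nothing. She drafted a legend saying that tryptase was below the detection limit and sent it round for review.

RET is the odd name among those mast cell markers. In EquCab3.0 annotation, tryptase appears to carry that kinase's symbol, so searching by name misses its counts. Before claiming absence, she should extract her reference's RET protein and align it with human tryptases. Roughly 275 residues, high homology and a conserved histidine, aspartate and serine triad would indicate tryptase, whereas true RET has about 1,100 residues. Releases may differ, which makes this check essential. If it passes, she should plot RET and label the panel "tryptase (annotated as RET)".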